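With no inducer in the tube, Pseudomonas putida can glow almost as brightly from a tetracycline-controlled reporter as it does with a full dose. The same switch behaves well in E. coli. The new host possibly makes too little repressor, and its untreated sample is no baseline.

A plant hormone receptor rebuilt to answer a different chemical has a related weakness. High doses of the original hormone still trigger it slightly, probably through lingering affinity. In both cases, something labelled inactive works again when its surroundings or its dose change.

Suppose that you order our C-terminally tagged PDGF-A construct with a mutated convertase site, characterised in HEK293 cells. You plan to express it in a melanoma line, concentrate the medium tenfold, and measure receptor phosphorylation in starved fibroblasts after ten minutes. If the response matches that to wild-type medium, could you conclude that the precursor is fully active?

You would be trusting an engineered block in a different setting and at a raised dose. The first change can let more activity through, and the second magnifies whatever gets through.

Your melanoma line is the unfamiliar host, as P. putida was, and concentrating the medium resembles raising the hormone. A little mature growth factor could saturate the fibroblasts, making an inactive precursor look fully potent. Dilution alone won't settle this, because the producing cells may cut at a site that we never altered.

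We don't know that this construct escapes, but another does. GDF15 R193A stays largely uncut in SW480 and yields mature-sized protein in Caco-2, possibly through a second convertase motif. We therefore ask you to validate cleavage mutants in every host. Search the entire precursor for two arginines separated by two residues, and estimate the tagged fragments at 0.11 kDa per residue, plus tag and glycans. Blot reduced, concentrated medium from vector, wild-type and mutant cultures, including HEK293 for reference. If appreciable mature-sized protein appears, change the host or construct before attributing activity to the precursor.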